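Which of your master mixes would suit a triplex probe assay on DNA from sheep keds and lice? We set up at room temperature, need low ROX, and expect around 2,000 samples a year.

I don't sell reagents, but my first choice would be Quantabio's PerfeCTa MultiPlex qPCR ToughMix in the Low ROX version. Its hot start allows bench setup, and it is formulated to tolerate inhibitors, which matters because keds and sucking lice carry blood, and fleece adds grease and dirt.

Qiagen's QuantiNova Multiplex PCR Kit is a good alternative, particularly if plates wait a while before running. Its ROX comes separately, so you add it at the low concentration. If price matters most and your extracts are clean, try NEB's Luna Universal Probe qPCR Master Mix, whose reference dye suits low ROX instruments and which includes dUTP for carryover control if you add UDG. Check current specifications before ordering.

Start with 20 µl reactions containing 2 µl of extract, 300 to 400 nM of each primer and 200 nM of each probe. Use the manufacturer's activation step, then 40 cycles of 95 °C for 10 seconds and 60 °C for 45 seconds. FAM, HEX and Cy5 usually work well together and leave the ROX channel free. If one target is an abundant insect control gene, reduce its primers to about 100 nM so that it doesn't suppress weak positives.

For 2,000 samples, allow about 2,500 reactions in single wells or 5,000 in duplicate, including controls and repeats. That is 50 or 100 ml of final reaction volume, a useful figure for comparing quotes because mixes come at different concentrations. Ask for a single lot and freeze it in aliquots.

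Before committing, request trial packs of two mixes and run a dilution series in singleplex and triplex. Look for 90 to 110% efficiency and Cq values within about one cycle between formats. Then spike roughly 100 copies of target into your dirtiest ked and louse extracts, and leave one plate on the bench for your longest likely delay. Buy the cheaper mix if both pass.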